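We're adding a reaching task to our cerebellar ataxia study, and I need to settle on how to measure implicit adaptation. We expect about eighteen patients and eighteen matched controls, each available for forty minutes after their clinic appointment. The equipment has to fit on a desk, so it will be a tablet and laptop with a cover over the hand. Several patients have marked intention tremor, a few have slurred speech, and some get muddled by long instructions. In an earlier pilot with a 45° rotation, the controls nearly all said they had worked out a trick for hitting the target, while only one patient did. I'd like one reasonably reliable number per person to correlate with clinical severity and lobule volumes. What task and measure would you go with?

I'd use a visual error clamp, where the cursor follows the hand's distance but travels at a fixed angle from the target. The only instruction is "ignore the cursor and move straight through the target." It needs no spoken reports and removes the payoff for the trick that confounded your pilot.

Run 20 practice trials, 40 baseline trials (half without the cursor), 160 with a 30° clamp and 16 without the cursor. That takes about 25 minutes with rests. Use four targets 8 cm out, and counterbalance clamp direction, matched within pairs. Slicing movements, a generous start circle and lenient timing all help with tremor. Demonstrate the clamp, then check understanding by having people reach away from the target and watch the cursor ignore them.

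Your number is the median hand angle at peak speed over the last 40 clamp trials, corrected for each target's baseline bias. It's steadier than a fitted learning rate. Check split-half reliability, and use the no-cursor block as confirmation.

Pilot with two or three patients. If the clamp confuses them, introduce a 20° to 30° rotation gradually and measure the no-cursor aftereffect, although some controls may still aim.

Eighteen patients will only reliably reveal correlations of about 0.6 or more, so choose one severity score and one or two lobules beforehand, correcting volumes for head size.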